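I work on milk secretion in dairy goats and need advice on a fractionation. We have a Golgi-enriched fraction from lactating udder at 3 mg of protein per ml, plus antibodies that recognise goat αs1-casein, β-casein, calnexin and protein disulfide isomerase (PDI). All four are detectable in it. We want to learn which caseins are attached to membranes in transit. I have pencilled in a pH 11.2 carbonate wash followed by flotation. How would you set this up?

I would replace the wash with saponin in a buffer that dissociates casein micelles. You need to disperse the cargo as well as open the compartments. Carbonate can leave a small but visible share of luminal protein behind, even with added saponin, DTT and 1 M KCl. Because part of it rises with the membranes, you could classify free cargo as attached.

Keep everything at 4°C and include protease inhibitors.

1. Make the extraction buffer from 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Measure the Tween carefully, since 1% removes some bound αs1-casein.
2. Bring 33 µl of your fraction, about 100 µg, to 250 µl with this buffer and incubate for 30 minutes. Carry an unpermeabilised control through in parallel.
3. Centrifuge for one hour at 110,000 g and retain the supernatant.
4. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4, then repeat the spin.
5. Take it up in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Mix in 1.5 ml of 80% sucrose in the same solution, giving 60%.
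6. Layer on 2 ml of 40% and 0.5 ml of 10% sucrose, and run at 35,000 g for 15 hours.
7. Draw 1 ml fractions from the top, expecting membranes in the first three. Probe every fraction, the pellet and the supernatant with all four antibodies.

The case for this buffer comes from qualitative blots of rat tissue, so validate it in goat by running your carbonate wash next to it. Calnexin must float, and virtually all PDI must reach the supernatant. Rat membranes lose β-casein and keep some αs1-casein, but your pattern may differ. A retained casein could be held by either lipid or another protein, and an extracted one might still bind weakly in the living cell.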